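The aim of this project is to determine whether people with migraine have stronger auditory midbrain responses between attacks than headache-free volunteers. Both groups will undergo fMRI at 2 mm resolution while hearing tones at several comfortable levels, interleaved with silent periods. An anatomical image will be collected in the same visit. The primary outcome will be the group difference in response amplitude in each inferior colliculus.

Amplitude will be estimated under two anatomical outlines and two voxel rules. The reason comes from one-sided tinnitus, where a stronger collicular response in patients, measured with personal outlines and condition-specific voxels, can fall short of significance with a standard template and a constant voxel set. The same may or may not be true of migraine, and the customary single pipeline would leave us unable to tell. The outline comparison takes priority because it appears to be the more consequential choice in tinnitus.

Step 1 defines the reference voxel rule. An F-test of all tone conditions against silence will be computed for each participant. The highest-ranking 10% of voxels within an outline will serve for every condition, and responses will be expressed as percent change from the baseline of those voxels. The rule is adopted for practicality, without assuming superior accuracy. Voxel counts will be recorded, since a template colliculus will contribute only around three.

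Step 2 varies the outline alone. An anatomist masked to diagnosis will trace both colliculi in every participant. Responses will be extracted from the same functional images using these tracings and a shared template, with the reference rule and group model unchanged. Neither outline will be treated as ground truth.

Step 3 compares the results. The migraine-minus-control difference and its 95% confidence interval will be tabulated for each outline and side. Agreement will be judged on these quantities, because nearly equal estimates can fall on opposite sides of a significance threshold. Estimates that agree with adequate precision will be described as robust to the outlines tested. Otherwise both will be presented as provisional.

Step 4 varies voxel selection alone. Within each outline, the top 10% will be reselected for every tone level, and the resulting group difference will be compared with the reference as in Step 3.

Clearly divergent estimates will be reported as method-dependent. The abstract will state that responses are stronger in migraine only if that finding stands in all four analyses.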